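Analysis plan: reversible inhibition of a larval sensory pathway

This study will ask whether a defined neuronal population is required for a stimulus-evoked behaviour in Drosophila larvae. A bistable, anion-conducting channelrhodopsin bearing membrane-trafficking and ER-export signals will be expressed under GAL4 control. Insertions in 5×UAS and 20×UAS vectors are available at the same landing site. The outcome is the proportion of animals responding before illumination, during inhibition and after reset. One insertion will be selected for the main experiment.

Most investigators would first select whichever insertion gives the fewest responses after light. We will not use that criterion, because it can reward a line that is already impaired. Trafficking-enhanced opsins need less expression, and an excess can disturb behaviour in darkness while leaving the animals sensitive to light.

Selection will begin with baseline data. For each insertion, we will estimate the difference in response between dark-reared, retinal-fed larvae and each parental and no-retinal control. Confidence intervals must fall within a margin fixed in advance. Failure will prompt a search for light leaks and, if it persists, lower expression.

The 5×UAS insertion is the default. We will adopt 20×UAS only if the weaker line has a normal baseline but silences inadequately, and the stronger line also passes the baseline test. Evidence for this default is narrow, so both insertions will be measured.

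Separate cohorts must then show clearly reduced responses throughout the intended interval and recovery after an immediate reset. Complete loss of the response is not required.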